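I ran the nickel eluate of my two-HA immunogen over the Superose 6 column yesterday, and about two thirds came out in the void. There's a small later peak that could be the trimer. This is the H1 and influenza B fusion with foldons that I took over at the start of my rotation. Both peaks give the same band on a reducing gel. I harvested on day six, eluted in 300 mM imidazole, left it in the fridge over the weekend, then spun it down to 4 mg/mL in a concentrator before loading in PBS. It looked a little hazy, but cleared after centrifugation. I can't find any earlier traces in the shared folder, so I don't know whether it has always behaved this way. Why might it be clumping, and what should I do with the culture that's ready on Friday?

My best bet is handling: the weekend in imidazole, then concentrating. With two foldons, chains could also trimerize with different partners and build a network, though repeated foldons can work. Mispaired disulfides are also possible, and a reducing gel would hide them.

On Friday, purify and desalt the same day, keeping it below 1 mg/mL. Run some fresh, unconcentrated eluate on the Superose 6.

- If the void shrinks, blame handling. Collect the later peak and try 300 mM NaCl with 5% glycerol for storage.
- If it persists, run a nonreducing gel. Ladders suggest disulfide problems, so try harvesting on day four.
- If there's no ladder, check the map. If B follows H1, try putting it first, where it may fold better, though any effect on clumping is untested. Otherwise, try one foldon or separate HAs.

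Keep yesterday's later peak for mass photometry or SEC-MALS, and check the instrument computer for old traces.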